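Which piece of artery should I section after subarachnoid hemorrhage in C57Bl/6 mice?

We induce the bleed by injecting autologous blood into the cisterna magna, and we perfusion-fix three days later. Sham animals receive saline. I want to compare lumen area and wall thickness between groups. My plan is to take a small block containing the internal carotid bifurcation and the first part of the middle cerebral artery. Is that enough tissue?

Your blood goes in through the cisterna magna, so no filament travels up the carotid and there is no arterial puncture to capture. The block you propose is enough.

A bifurcation block becomes a problem when the hemorrhage is made by filament perforation and the sections must show the tear. In C57Bl/6 mice, the filament usually appears to exit the proximal intracranial internal carotid, probably because the artery bends sharply just inside the skull. In that work, you would collect everything from the carotid canal to beyond the bifurcation. You are measuring how an intact artery responds to the blood around it, and a standard segment serves that purpose.

Go ahead as planned. Keep perfusion pressure and fixation the same in both groups, since both affect vessel caliber. Use the bifurcation as your landmark, and cut the middle cerebral artery at a fixed distance from it in every mouse. Orient the sections perpendicular to the vessel, because oblique cuts distort both measurements. Measure coded slides, and average the sections to give one value per animal.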